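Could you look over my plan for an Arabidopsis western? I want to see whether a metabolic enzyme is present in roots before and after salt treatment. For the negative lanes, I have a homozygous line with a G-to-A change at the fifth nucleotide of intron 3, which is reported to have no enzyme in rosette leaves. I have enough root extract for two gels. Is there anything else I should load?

Your change sits at +5, where it may only weaken splicing, and absence was shown only in leaves. Roots could still make the enzyme, so plan for a band, perhaps faint, in your intended negative lanes.

Add root extract from a validated deletion line, and run all three genotypes together, with and without salt. If only the deletion lacks the band, your line is leaky and the deletion becomes your control. If every genotype has it, suspect cross-reactivity. Keep your present control only if its roots prove blank with this antibody.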